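A hasty reader of recordings made four hours after slicing would decide that old rat brain tissue has lost much of its ability to weaken synapses. Given two more hours, it performs almost like younger tissue. The ability emerges gradually after cutting, and age slows its arrival.

Cultured mouse neurons can mislead over days. Suppressing a channel-associated protein called DPP6 may seem to do little electrically in young cultures, but has a clear effect after two weeks, probably as the cells mature. These cases need share no mechanism to share an error: an unfinished response is taken for the final one.

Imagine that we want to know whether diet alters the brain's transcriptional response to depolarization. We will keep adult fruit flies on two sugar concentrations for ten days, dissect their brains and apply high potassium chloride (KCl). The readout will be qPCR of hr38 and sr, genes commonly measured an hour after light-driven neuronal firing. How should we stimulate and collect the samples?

The familiar hour is tempting, but it comes from a different trigger, and a slower one would be interrupted early. Light-driven brains resemble the younger slices, while KCl-treated brains resemble the old slices or the unready cultures. Their lag is a particular, unexplained fact about this preparation. At an hour, hr38 rises only about 2.5-fold and sr 1.5-fold, so both diets might look equally unresponsive.

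Collect after about 90 minutes of continuous KCl instead. Use 85–90 mM, removing as much sodium chloride as you add potassium chloride, and lyse without delay. Give each diet freshly dissected and time-matched saline controls. If brains are plentiful, bracket the 90-minute harvest with samples at 60 and 120, since the peak may lie later.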